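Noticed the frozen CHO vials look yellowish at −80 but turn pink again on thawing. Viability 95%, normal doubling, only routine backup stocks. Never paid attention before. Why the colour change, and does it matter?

The colour change is normal and doesn't matter for your stocks. It comes from the phenol red in the medium, which is pink around pH 7.4 and above and turns yellow as conditions become more acidic.

As the vial freezes, water separates out as nearly pure ice, leaving the salts, buffers, DMSO and dye concentrated in small pockets. Some buffer components crystallise before others, which can lower the pH in those pockets, and the cold also shifts the equilibria of both the buffer and the dye. Thawing reverses all this, so the pink returns. Frozen bottles of cell-free medium often do the same, and the shade isn't a reliable pH reading at that temperature.

With 95% viability and normal doubling, your cells are clearly coping well, so there's no reason to change the recipe or refreeze. A vial would only deserve a closer look if it stayed yellow once fully thawed or gave a cloudy, poorly growing culture.

If you want these backups to last for years, move a few vials to liquid nitrogen, because recovery gradually declines at −80 °C.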